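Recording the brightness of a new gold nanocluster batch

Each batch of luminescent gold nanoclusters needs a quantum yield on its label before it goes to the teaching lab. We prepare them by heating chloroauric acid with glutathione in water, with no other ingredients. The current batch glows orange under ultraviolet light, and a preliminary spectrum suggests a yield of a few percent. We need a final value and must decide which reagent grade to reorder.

1. Identify the template, because it determines which grade distinctions matter. Clusters grown in bovine serum albumin are slightly dimmer when the protein has been stripped of its bound fatty acids. Ours are made with glutathione, a small peptide with no such cargo to lose, so there is nothing to restore with palmitic acid.

2. Reorder the usual high-purity glutathione and keep the recipe unchanged. Consistent reagents keep batches comparable.

3. Dilute the sample and a suitable reference to an absorbance below 0.1 at the excitation wavelength. This limits inner filter errors.

4. Record both emission spectra with identical settings, subtract solvent blanks, and correct for detector response. Otherwise, instrument effects will distort the ratio.

5. Calculate QY = QYr × (I/Ir) × (Ar/A) × (n/nr)², with I for emission area, A for absorbance, n for refractive index and r for the reference. This accounts for differences in absorbed light and solvent.

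6. Write the result on the label as measured, along with the batch's age, since emission can change in storage.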